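Put T-type calcium channel blockers on a neuron's dendrite, and its voltage spike shrinks. A smaller spike should open fewer calcium channels of other kinds, so the fall in calcium probably overstates what the T-type channels themselves admit.

Likewise, treat cells with endocytosis inhibitors and fewer DNA nanoparticles appear inside. Yet fewer may stick to the surface in the first place, and nobody knows why. The mechanisms need not match, but in both cases one drug lowers two inputs to a single reading.

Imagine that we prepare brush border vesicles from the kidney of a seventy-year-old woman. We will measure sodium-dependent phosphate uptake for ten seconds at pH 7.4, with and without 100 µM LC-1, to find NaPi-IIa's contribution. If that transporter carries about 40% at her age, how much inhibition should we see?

Several routes feed this reading too, and the drop will include every one that the drug affects. In place of other channels or lost attachment, we have NaPi-IIb and NaPi-IIc. Analogy only suggests an answer above 40%. Knowledge of these vesicles puts it near 70–80%, potentially doubling NaPi-IIa's apparent importance.

Here the extra inhibition is direct: LC-1 blocks all three SLC34 transporters, adding roughly 20–40 percentage points. There is no spike or surface signal to monitor, so we separate them with a selective drug. Give parallel aliquots vehicle, BAY-767 or LC-1, titrating both inhibitors up to 100 µM. Read NaPi-IIa from vehicle minus BAY-767, NaPi-IIb/c from BAY-767 minus LC-1, and non-SLC34 transport from what LC-1 leaves.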